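It seems safe to assume that rat fat, once in a dish, forgets the rat. Yet angiotensin II lowers lipoprotein lipase mRNA in visceral fat collected at midday, and appears inactive in fat collected at lights-on or after fasting, probably because a signalling protein is then scarce. Identical incubation does not cancel what tissue experienced beforehand.

**Exercise**

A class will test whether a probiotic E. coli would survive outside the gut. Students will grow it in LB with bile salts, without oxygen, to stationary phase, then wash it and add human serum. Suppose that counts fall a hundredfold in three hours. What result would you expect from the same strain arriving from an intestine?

**Solution**

The count cannot be predicted from this test. The culture is the counterpart of the donor rat, and serum is the hormone treatment. Despite its gut-like touches, the culture is still richly fed, so its death may give a false impression of safety.

Gut cells might even multiply. A probiotic E. coli killed after LB can replicate in serum after M9 glucose, and on limited evidence, cells from mouse feces resemble the latter. This is an observed fact with no established mechanism. Bile, oxygen removal and stationary phase cannot be assumed to substitute.

The class should also dilute a washed starter 1:100 into M9 with 0.4% glucose, match growth phase, and test it alongside the LB culture. They should take the higher survival as their verdict and, where possible, confirm it with uncultured fecal bacteria from singly colonized mice.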